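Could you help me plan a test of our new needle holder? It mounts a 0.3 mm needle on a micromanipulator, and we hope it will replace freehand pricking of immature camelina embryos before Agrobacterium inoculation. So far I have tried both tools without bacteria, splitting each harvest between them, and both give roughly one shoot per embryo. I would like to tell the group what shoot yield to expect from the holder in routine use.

Repeat the comparison with real inoculation before quoting a yield. It is natural to regard your clean cultures as the most the holder can deliver, but pricked camelina embryos can produce upwards of twice as many shoots once inoculated. A separate infection test on intact embryos could show no effect and miss this entirely.

1. Split each harvest among holder, freehand, and no pricking, each with and without Agrobacterium. Add mock inoculations for both tools, and use at least three dishes of 20 per group.
2. Make three to five hypocotyl punctures immediately before inoculating, then co-cultivate in darkness for 48 hours at 21°C.
3. Regenerate everything for ten weeks with 150 mg/L Timentin, omitting hygromycin.
4. Report shoots per starting embryo for the holder plus inoculation, with the variation among dishes.

Please do not just double your present number. The boost has had little testing, and your mock groups will help show whether it needs bacteria or only the accompanying treatment. Label your result as unselected yield, since recovery on hygromycin must be estimated separately.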